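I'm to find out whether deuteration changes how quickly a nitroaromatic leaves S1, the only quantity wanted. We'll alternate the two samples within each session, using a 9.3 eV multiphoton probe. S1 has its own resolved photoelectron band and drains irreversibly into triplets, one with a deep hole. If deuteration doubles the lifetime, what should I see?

Laser drift would be most people's concern, but alternating the samples covers that. I also notice a selective detector facing several forms, some of which it may record as absent, much as a short PCR target misses viral DNA breaks lying outside it.

The deep-hole triplet may ionize mainly to a cation state beyond my probe, so even a slow passage through it could vanish and make the cascade look too quick. To mislead me, though, that state would have to enter my answer. I'm timing only S1, whose band is separate, and nothing returns to it from the triplets.

I should therefore see that band's decay constant double. I'll keep the usual probe, fit each decay convolved with the instrument response, and report the ratio of S1 lifetimes.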